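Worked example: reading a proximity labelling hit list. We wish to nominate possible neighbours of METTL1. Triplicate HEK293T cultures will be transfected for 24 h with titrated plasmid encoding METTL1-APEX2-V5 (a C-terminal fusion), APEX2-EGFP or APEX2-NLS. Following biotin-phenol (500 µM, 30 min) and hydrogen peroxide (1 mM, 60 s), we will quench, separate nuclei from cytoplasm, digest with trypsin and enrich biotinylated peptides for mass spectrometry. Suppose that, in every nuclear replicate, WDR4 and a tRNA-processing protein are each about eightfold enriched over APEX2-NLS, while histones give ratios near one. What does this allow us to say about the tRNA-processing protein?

Let's ride along with a METTL1 fusion molecule. Over 24 hours we are made, fold, enter the nucleus and look for WDR4. If there are too many of us, or our tag hinders import, some may linger in the cytoplasm and meet unfamiliar proteins. Could that explain the hit? We are comparing nuclear material against a nuclear enzyme control, so stray cytoplasmic labelling is largely removed. Having more or less enzyme in the nucleus would move bystanders together, yet histones stay near one while our candidate rises eightfold. Titration limits the excess, and WDR4 enrichment shows that we reach our proper partner. Some unnatural encounters remain possible, but gross mislocalisation fits poorly.

Next we sit in biotin-phenol for 30 minutes, with little labelling until peroxide arrives. Our cell then experiences real oxidative stress, and signalling starts within seconds. To manufacture this hit, however, stress would have to bring a previously distant protein preferentially towards us within one minute. The control cells get the same pulse, and there is no time for much change in protein abundance, so that is unlikely.

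During that minute, our radicals mark exposed tyrosines within roughly tens of nanometres. Then the quench stops the chemistry. We may lose partners during fractionation, but their marks are covalent, and new acquaintances in the tube go unmarked. What we have recorded is a neighbourhood, which could reflect a shared complex, a shared tRNA or a shared nuclear subregion.

We can therefore nominate the tRNA-processing protein as a reproducible candidate neighbour of METTL1 in HEK293T nuclei, labelled well above general nuclear background, with WDR4 and histones supporting that reading. Matching WDR4's eightfold enrichment doesn't establish direct binding or equal closeness, but the protein belongs on our shortlist for follow-up with endogenous METTL1.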